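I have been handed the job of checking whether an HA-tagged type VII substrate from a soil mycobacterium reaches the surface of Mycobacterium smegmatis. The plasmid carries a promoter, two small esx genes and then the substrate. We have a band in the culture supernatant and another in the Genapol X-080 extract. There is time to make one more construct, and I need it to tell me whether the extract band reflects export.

Most people would first change the secretion motif tyrosine to alanine. But that can stop release into the medium while leaving the Genapol band intact, and I might then write off real signal as background. I will delete both esx genes instead, keeping the promoter and the substrate's ribosome-binding site, coding region, motif and tag. The evidence for this choice is thin, so I will blot cells, supernatant, extract and extracted pellet from both strains. My control passes only if the substrate is clearly made yet missing from both supernatant and extract.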